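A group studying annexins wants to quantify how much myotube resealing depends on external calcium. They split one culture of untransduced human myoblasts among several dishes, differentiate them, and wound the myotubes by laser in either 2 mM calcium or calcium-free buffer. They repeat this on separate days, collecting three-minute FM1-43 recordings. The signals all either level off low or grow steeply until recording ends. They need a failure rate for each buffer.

Start with the source of the signal. FM1-43 passes through a wound and fluoresces in internal membranes. Before saturation, the slope therefore roughly tracks dye entry. A sealed wound gives a plateau, while an open wound gives a continuing rise.

Now suppose a repair protein were partly depleted. Cells retaining different amounts could leak at intermediate rates, leaving perhaps half the recordings undecidable. One would then locate each myotube on a grid and score its presence an hour later. An annexin hairpin would be introduced after the onset of differentiation to preserve fusion.

These cells, however, are untransduced, so no uneven knockdown exists, and their signals take just the two expected shapes. It follows that shape can serve as the outcome. If P cells reach a low plateau and R cells keep rising, the failure rate is R / (P + R). Every wounded cell is in that denominator.

Because experience differs among laboratories, overlay each day's curves to confirm the separation. Then calculate the rate for each buffer and compare them, treating days as replicates.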